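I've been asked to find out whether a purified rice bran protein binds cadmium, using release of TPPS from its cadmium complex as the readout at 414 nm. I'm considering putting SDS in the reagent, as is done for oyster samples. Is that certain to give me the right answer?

First I'll scan cadmium-free TPPS with and without my top protein load, each with and without 0.1% SDS. Without detergent, proteins can shift the peak and may hide released dye, though evidence is scant. So no, success isn't certain: the recipe works for oyster material, but rice protein may interfere differently or unfold. I need SDS to preserve the 414 nm peak's height and position, leave Cd–TPPS at 432 nm and let EDTA read positive. If it does, I'll use it and confirm key results by calorimetry without dye or detergent. Otherwise I'll go straight to calorimetry.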